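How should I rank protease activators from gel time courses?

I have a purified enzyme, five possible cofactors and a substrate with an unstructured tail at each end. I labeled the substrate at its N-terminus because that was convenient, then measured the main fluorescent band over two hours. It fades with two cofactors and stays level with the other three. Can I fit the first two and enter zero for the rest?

Best answer: Those zeros are not yet justified. Some cofactors promote only a short cut near one end. If that is the C-terminus, your dye remains on a nearly full-sized product that you may be counting as uncut. Blunt DNA duplexes of about 20 bp do this with SPRTN and histone H1. Even your two positive rates could be too low.

Prepare a second batch with its only dye on a cysteine at the far C-terminal tip, and compare the batches to learn which end your enzyme prefers. Use that end's label for ranking. Get rid of free dye, choose a gel that holds 2 kDa peptides, such as Tris-Tricine, and do not run the front off. Scan from top to bottom before staining. Even the smallest product counts if it accumulates beyond the controls lacking cofactor or enzyme.

Next, divide each full-length signal by its starting value and fit F(t) = P + (1 − P)exp(−kt), with P as the plateau. Rank by the initial rate, k(1 − P), checking that product signal climbs as substrate signal drops. List fragment sizes separately.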